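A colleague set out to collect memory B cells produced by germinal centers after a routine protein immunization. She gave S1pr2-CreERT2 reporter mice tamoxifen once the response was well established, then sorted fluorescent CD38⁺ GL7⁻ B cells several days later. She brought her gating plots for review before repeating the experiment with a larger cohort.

Add a division reporter before scaling up. Combine Vav-tTA and tetO-H2B-mCherry with ZsGreen fate mapping, and run doxycycline from three days before tamoxifen until three days after. Keep labeled memory cells with low mCherry, using each mouse's germinal center and follicular cells as low and high standards.

Otherwise, around half the sort may descend from activated cells that skipped germinal centers, which this driver marks even in established responses. Excluding unswitched cells wastes much of the target, and bait selection can worsen purity. Experience elsewhere is mixed, so test whether the retained cells show higher CD80 and PD-L2.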